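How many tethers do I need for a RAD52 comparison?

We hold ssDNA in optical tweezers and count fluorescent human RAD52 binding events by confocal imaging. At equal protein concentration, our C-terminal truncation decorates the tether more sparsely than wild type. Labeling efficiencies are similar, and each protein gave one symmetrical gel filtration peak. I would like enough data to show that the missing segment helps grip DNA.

Before collecting more tethers, find out which ring forms you are flowing in. RAD52 stocks can hold both open and closed rings, which may share a gel filtration peak and look identical by SDS-PAGE, intact mass and CD. Closure can cost around an order of magnitude in ssDNA affinity, and truncation can favor it. Sparse binding could therefore reflect a different mixture, however good your statistics.

Put each protein over a high-resolution cation exchanger in 25 mM HEPES pH 7.0 with reductant, eluting from 0.2 to 0.6 M NaCl. The open form comes off earlier, but dyes and deletions can change charge, so assign peaks using electron microscopy class averages. This check matters because experience varies among labs, and some preparations are entirely closed.

Pool the forms separately, gel-filter them and image matching pools, preferably the open ones. Equalize ring concentrations using ten subunits per open ring or eleven per closed ring. Treat these as nominal, since rings can dissociate at imaging concentrations.

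If binding now matches, suspect a role in ring opening. A remaining deficit makes an additional role worth testing directly.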